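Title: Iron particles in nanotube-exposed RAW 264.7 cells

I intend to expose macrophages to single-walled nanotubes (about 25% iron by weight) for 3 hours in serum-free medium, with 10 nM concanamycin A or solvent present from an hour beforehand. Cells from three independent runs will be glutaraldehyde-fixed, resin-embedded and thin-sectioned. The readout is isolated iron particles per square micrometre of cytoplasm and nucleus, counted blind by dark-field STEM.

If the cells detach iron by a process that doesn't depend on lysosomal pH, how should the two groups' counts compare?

The counts should be about the same in the two groups. Concanamycin A inhibits the vacuolar proton pump, and an hour at 10 nM is ordinarily enough to suppress lysosomal acidification before the nanotubes arrive. If detachment doesn't need that acidity, it should continue in treated cells much as it does with solvent.

The number of free particles also depends on how much material gets inside, so it is reasonable to ask whether the inhibitor could lower the count simply by stopping uptake. For that to change the prediction, it would have to cut nanotube entry substantially within the three-hour exposure. Macrophages take up nanotube bundles largely by actin-driven engulfment, whereas the pump's main job comes afterwards, in acidifying the compartment that has formed. Blocking it can slow receptor recycling and vesicle traffic, and prolonged treatment harms cells, but four hours in total at this low concentration should leave engulfment largely intact. Both groups also receive the same suspension in the same serum-free medium, so material will settle onto the cells at the same rate. A modest dip in uptake is possible, but it is unlikely to resemble the marked loss of free particles expected from blocking detachment itself.

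The straightforward prediction therefore holds. With pH-independent detachment, concanamycin-treated and solvent-treated cells should show similar numbers of isolated iron particles per square micrometre, in both cytoplasm and nucleus, allowing for the ordinary variation among sections and among your three runs.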